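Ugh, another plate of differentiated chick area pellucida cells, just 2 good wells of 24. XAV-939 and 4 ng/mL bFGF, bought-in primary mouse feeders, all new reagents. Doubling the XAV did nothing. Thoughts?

My best bet is the feeder type. In bFGF with WNT inhibitors, chick blastoderm cells mostly differentiate on primary mouse fibroblasts and form colonies far more readily on the STO line. More inhibitor won't compensate, so return to your original XAV dose.

1. Switch to STO, inactivated with 10 µg/mL mitomycin C for two hours and washed. Plate about 30,000 to 50,000 viable cells per cm² on gelatin, a day ahead. Replace them weekly.
2. Add IWR-1 alongside XAV and keep bFGF at 4 ng/mL, as higher doses impair passaging. If needed, add LIF, ideally chicken LIF at 10 to 20 ng/mL. Serum can drive differentiation too, so try another lot or KnockOut Serum Replacement.
3. The starting cells may be too advanced or sparse. Use fresh, unincubated stage X eggs, trim off all area opaca and seed small clumps from two or three discs per well.
4. The cultures may be sitting too long. Feed daily, since bFGF decays quickly at 37°C, and passage before colony centres thicken.

Feeder lots and breeds vary, so check by splitting a pooled cell preparation across your current feeders and STO, each with and without IWR-1, and score on days three to five. If everything improves, embryo variation or seeding density was probably responsible. If nothing does, try the chicken ES medium based on IWR-1, Gö6983 and ovotransferrin.

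Meanwhile, pick the best colonies from your two good wells onto fresh feeders and freeze some early. Even on STO, expect only several passages in your medium.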